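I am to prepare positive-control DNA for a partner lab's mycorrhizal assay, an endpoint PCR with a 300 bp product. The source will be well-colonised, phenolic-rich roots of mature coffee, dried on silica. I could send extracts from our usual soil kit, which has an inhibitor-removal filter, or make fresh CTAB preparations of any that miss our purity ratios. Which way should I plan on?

The second way sounds more careful, but it condemns a sample for lacking one conventional sign. Wherever some good cases lack that sign, they get discarded together and nobody finds out. I remember that fishing-trip software misses real port calls by insisting on a position inside the harbour, where transmitters are sometimes silent.

My equivalent of the harbour position is a clean spectrum. Root compounds can spoil it without stopping polymerase at working dilution. I might replace every functioning control, and send tubes that look a little better but don't amplify.

I'll plan on the kit. What little is known about coffee says that these extracts can produce the band with A260/280 around 1.1 and A260/230 around 0.3, and that CTAB preps can fail despite slightly higher ratios. I'll dilute each to a nominal 20 ng/µL, taking the probably inflated reading at face value, and test 2 µL in a 25 µL reaction. Any that give a distinct 300 bp band beside an empty no-template lane will be shipped at that dilution, with a note to use them whatever the spectrophotometer says.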